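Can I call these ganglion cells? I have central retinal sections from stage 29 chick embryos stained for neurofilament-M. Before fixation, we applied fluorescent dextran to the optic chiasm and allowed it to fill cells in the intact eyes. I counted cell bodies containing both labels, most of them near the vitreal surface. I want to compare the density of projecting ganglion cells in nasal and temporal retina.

Yes. Trouble arises when neurofilament-M alone identifies cells in retina this young, because precursors of all neuronal classes express it for a while, and some also sit near the vitreous. That situation calls for Islet1 with Prox1 and, at this stage, exclusion of cholinergic amacrine cells.

However, every cell you counted carries dextran from the chiasm. Only ganglion cells send axons there from the retina, so those other precursors cannot enter your count. Go ahead and compare double-labeled cells per unit length at matched nasal and temporal positions.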